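A stained wheat chromosome can appear to have lost its entire end while retaining a sliver from near the tip. Mappers who trust the line's description assign markers on that sliver to a position much too near the centromere.

Hamster cells described as receptor-negative can similarly take up particles aimed at human EGFR, probably through their own form of the protein, so nonspecific delivery is overestimated. Both stocks contain something that their descriptions leave out.

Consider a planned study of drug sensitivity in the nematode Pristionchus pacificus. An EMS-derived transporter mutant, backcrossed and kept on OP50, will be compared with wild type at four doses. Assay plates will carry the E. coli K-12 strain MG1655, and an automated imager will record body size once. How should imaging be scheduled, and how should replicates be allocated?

Both decisions assume that "transporter mutant" fully describes the animal, even on a different food. A leftover mutation would be present in every replicate, like the wheat sliver, and could shift the untreated baseline, like the hamster signal. Stunted worms might then be taken as evidence about the transporter, and more plates would only make the error more precise.

Whether this happens in Pristionchus has to be tested. The precedent is in C. elegans, where a background defect in copper import is barely noticeable on OP50 but roughly doubles development time on the K-12 strain HT115 alone.

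The first replicates should therefore go to validation. Time wild type, several backcrossed lines and an independent allele on both foods without drug, using three replicates of over 50 animals. Start from bleached eggs, because as little as 1% OP50 can obscure the C. elegans defect. Retain lines that agree with the independent allele on pure MG1655, schedule imaging from their growth, and compare each dose with the same genotype untreated.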